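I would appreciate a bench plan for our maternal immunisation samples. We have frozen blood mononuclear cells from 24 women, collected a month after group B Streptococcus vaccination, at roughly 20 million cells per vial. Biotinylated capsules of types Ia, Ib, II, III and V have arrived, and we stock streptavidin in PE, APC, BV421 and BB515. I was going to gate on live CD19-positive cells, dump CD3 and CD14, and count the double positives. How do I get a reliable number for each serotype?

The most important addition is a Siglec-9 block. Your capsules carry α2,3-linked sialic acid and bind some B cells apparently through Siglecs. Those cells would pass your dump and double-positive gates, and even a streptavidin decoy. Keeping them inflates counts, while simply discarding them may lose specific cells.

1. Give each serotype a unique colour pair. Four colours make six pairs, leaving one empty.
2. Build each colour separately, adding streptavidin gradually until the polysaccharide-to-streptavidin molar ratio is 4:1. Quench with 28 µM biotin. Before use, remove aggregates at 2,500 × g for five minutes.
3. Incubate cells with viability dye and Fc block in PBS for 20 minutes on ice. Wash in PBS containing 0.5% BSA and 2 mM EDTA.
4. Apply surface antibodies for 20 minutes on ice, and wash.
5. **Add unlabelled anti-Siglec-9, such as R&D Systems MAB1139, at 10 µg/mL in that buffer.** Timing and washing are unsettled, so begin with 15–20 minutes on ice and leave it in.
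6. Set aside a no-multimer control. Stain the rest for 30 minutes on ice, titrating multimers around 2.5 µg/mL, and wash.
7. **Count B cells positive for their assigned two colours and negative for both others.** Divide by total B cells, and record cross-reactive cells separately.

The block rests on limited evidence and has no general correction factor, so run several vials with and without it. Cross-reactive cells should decrease while single-serotype populations hold. Any residual cross-reactivity may be real.

To check specificity, pre-incubate cells for 30 minutes with unmodified polysaccharide, starting at 100 µg/mL. Only the corresponding serotype should fall. Include a mismatched capsule, since competition could also occur at Siglecs. Confirm that antiserum-coated beads capture only their matching probe.

Finally, estimate your detection limit from the empty pair. About one per 100,000 B cells is attainable.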